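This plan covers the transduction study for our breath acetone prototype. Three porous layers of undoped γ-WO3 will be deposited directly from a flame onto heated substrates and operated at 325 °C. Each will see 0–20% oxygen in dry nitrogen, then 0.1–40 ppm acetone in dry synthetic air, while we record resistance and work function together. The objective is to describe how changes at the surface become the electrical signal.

The primary quantity will be each layer's acetone slope factor m, fitted at constant oxygen from ln(R/R_air) = Δφ/(mkT), with kT = 51.5 meV. Oxygen points will be excluded from this fit.

The reason is that varying oxygen over this oxide can produce a resistance–work function curve that turns back on itself, although acetone can remain log-linear. Dipoles from molecular oxygen are a tentative explanation. Calibrating against such a curve would misassign the acetone shifts in either direction.

Because evidence for this behavior is limited, every layer will be tested after an SnO2 apparatus check. Its oxygen series will qualify as a reference only if R and φ each increase reversibly with concentration and ln R is linear in φ. Failing series will be published without regression.

Linear acetone data with m close to unity will be described as compatible with depletion-controlled transport. Much lower values will prompt noise checks and spectroscopy.

Affinity changes, Δχ = Δφ − m_ref·kT·ln(R/R_air), will receive single values only given an independently validated m_ref and an unchanged bulk. Otherwise, we will tabulate ranges.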